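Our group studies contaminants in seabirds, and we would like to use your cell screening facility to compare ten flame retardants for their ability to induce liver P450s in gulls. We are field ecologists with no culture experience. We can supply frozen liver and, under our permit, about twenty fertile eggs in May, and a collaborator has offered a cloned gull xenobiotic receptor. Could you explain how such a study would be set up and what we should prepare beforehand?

We would grow liver cells from your gull embryos and expose them to all ten chemicals, with us handling the culture work. Frozen liver cannot provide living cells, but is useful for developing the gene assays beforehand.

1. Start now by confirming that your permit and ethics approval cover transport, incubation and late-stage embryo sampling.
2. By February, send us the chemicals, purity certificates and liver on dry ice, so we can validate qPCR assays for CYP1A, CYP2 and CYP3A genes. We would rehearse on chicken eggs, since you have only one season.
3. Collect fresh, unincubated eggs, one per nest. Keep them cushioned and cool, around 15 °C, and deliver within two days.
4. We would incubate them at about 37.5 °C until shortly before hatching, expecting some losses, then pool the livers.
5. Cells would receive about six concentrations of each chemical in triplicate for 24 hours, alongside solvent controls, known inducers and a viability test.

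You would get potency and maximum induction where responses allow, although pooling hides differences between birds. Rank the chemicals beforehand in case cells run short.

Also ask which receptor your collaborator has, because AHR controls CYP1A, while CXR controls CYP2 and CYP3A genes. A receptor assay could guide doses before May and provide a fallback if the eggs fail, but covers only that pathway. Its strongest activators may not be the strongest inducers in liver cells, which can break some chemicals down, so treat its ranking as provisional until checked in the gull cells.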